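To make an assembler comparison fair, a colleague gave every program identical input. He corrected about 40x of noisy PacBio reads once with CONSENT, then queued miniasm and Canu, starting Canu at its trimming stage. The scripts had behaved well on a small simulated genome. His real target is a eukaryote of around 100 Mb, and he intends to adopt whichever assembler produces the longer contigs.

Resubmit the Canu job with uncorrected reads and let it run every stage. Identical input can handicap it severely: CONSENT reads that serve miniasm well may cost Canu a third of its assembly length and shrink NGA50 by a factor of ten to thirty. A small simulation can miss this and even favour the wrong assembler.

Add a miniasm run on uncorrected reads followed by polishing, as early correction can break up its assemblies as well. With little real-data evidence to rely on, he should rank whole pipelines on his own reads by completeness, contiguity and accuracy.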